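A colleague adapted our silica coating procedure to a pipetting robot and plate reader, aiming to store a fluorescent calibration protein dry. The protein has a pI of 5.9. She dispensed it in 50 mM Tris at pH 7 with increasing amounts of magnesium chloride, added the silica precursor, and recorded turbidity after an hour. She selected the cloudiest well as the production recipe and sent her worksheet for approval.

I would hold approval until we know where the protein went. Turbidity reports suspended solid, whatever its contents, and magnesium can increase that solid while most protein remains free. Every well also shares a doubtful starting point, because Tris at pH 7 can yield virtually no collectable product from an acidic protein. Automation does not alter that chemistry.

The most useful change is to include 50 mM glycine at pH 7.4, free of Tris and additives, where capture can approach completion. Check for pH drift, since its buffering is minimal. Keep plain Tris as a reference and replace magnesium with 20 mM calcium chloride, the better fallback. Glycine is not established across many proteins, so all three belong in the rerun.

Have the robot prepare 1 mL tubes at 1 mg/mL, plus blanks without protein, and add prehydrolysed tetraethyl orthosilicate at 1:50. An hour later, pellet at 14,500 × g and rinse with water. Use the reader for a protein assay on the supernatant and rinse. Rank conditions by 1 − (protein mass in those liquids)/(mass loaded), and confirm the best at production scale.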